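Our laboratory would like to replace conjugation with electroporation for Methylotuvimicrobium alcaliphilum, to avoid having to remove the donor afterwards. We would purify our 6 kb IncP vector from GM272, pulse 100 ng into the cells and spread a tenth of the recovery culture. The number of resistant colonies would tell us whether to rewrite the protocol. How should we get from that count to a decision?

The expected count is N = m × E × f, where m is micrograms of DNA, E is transformants per microgram and f is the fraction plated. Here E reaches a few tens at best. Supposing E = 30, your plan gives N = 0.1 × 30 × 0.1 = 0.3. For independent rare events, the chance of an empty plate is exp(−N), or about three in four. So set m to 1 µg and f to 1.

The decisive term is E, which depends on the E. coli that made the DNA. A plasmid that gives colonies out of Dam⁺ Dcm⁺ TOP10F gives none out of Dam⁻ Dcm⁻ GM272, or out of a host missing only Dcm. The loss seems to stem from undermethylation. With E near zero, you would reject a workable technique.

Your vector may respond differently, so estimate E = N/(m × f) for both sources in three paired runs, each with a DNA-free control. Use autoclaved Milli-Q water washes, 1.8 kV, a 1 mm gap and 12 hours of recovery. Draft the protocol around TOP10F, and retire conjugation once that DNA delivers colonies in every run.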